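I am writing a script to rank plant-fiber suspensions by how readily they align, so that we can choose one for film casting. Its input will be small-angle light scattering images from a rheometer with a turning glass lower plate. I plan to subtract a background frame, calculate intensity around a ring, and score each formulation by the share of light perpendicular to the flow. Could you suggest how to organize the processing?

Make the script require an empty-cell series spanning a full plate rotation, matched to the samples in beam position, polarizers, exposure and gain. The instrument can put streaks exactly where you score alignment, at only some plate positions. With one background frame, you could select a formulation for where the plate happened to be.

1. Have the script display every empty frame and flag streaked sectors.
2. If it flags any, go back to the bench. Contamination, scratches and stress birefringence in the glass are all candidates, so cleaning is worth a try, as is a clear plate position. Afterward, collect the series again and rerun one suspension to see whether its pattern shifts.
3. For leftover streaks, one workable choice is a mask as wide as the sectors affected in the empty frames. Apply it before calculating azimuthal intensity, use one mask and ring for every formulation, and print the excluded angles.
4. Return no score when the mask covers your scoring sectors, because the fibers' signal there has been discarded as well.

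Choose the casting formulation only from reproducible scores at plate positions verified as clear.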